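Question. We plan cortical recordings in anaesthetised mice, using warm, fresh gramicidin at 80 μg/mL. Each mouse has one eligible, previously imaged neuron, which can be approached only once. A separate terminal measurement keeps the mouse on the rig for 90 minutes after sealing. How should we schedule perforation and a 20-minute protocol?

Model answer. The usual allowance of 30–60 minutes comes from slices, and a borrowed wait can be expensive when successes come early and failures occupy time needed for further attempts. With this mixture in vivo, patches still above 100 MΩ at 10 minutes reportedly never become usable, so blind recordists move on.

That saving requires another attempt to be available. Here there is no second neuron or second approach, and withdrawing would not shorten the anaesthesia.

Keep the ordinary allowance of up to 60 minutes. Start the protocol whenever series resistance settles below 100 MΩ. Even the full wait plus the recording fits within the 90 minutes already committed.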